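A hasty reader, seeing that a calcium chelator stops Clostridioides difficile spores from germinating, would call calcium an essential signal. Yet spores can germinate with none added. The chelator probably also strips out traces needed as a cofactor. Whenever one intervention removes two functions, the intended one can be blamed for both.

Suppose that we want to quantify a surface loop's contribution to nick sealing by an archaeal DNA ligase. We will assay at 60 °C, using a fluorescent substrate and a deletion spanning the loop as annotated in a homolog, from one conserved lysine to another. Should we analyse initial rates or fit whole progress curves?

The deletion corresponds to the chelator, the loop's body to the signal, and the conserved lysines, which may grip DNA, to the trace cofactor. Either analysis could then exaggerate the body's contribution.

This is only a suspicion for the ligase, but a published loop deletion can owe its effect to one boundary residue. In fish polymerase θ, restoring a single primer-binding arginine to the loop 2 deletion rescues hairpin extension.

Therefore delete only the variable interior, restore each lysine separately to the full deletion, and change each to alanine in the intact ligase. Titrate over a thousandfold range and compare the enzyme needed for equal conversion. An active interior deletion and add-back, with an impaired matching point mutant, would assign the defect to that hinge.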